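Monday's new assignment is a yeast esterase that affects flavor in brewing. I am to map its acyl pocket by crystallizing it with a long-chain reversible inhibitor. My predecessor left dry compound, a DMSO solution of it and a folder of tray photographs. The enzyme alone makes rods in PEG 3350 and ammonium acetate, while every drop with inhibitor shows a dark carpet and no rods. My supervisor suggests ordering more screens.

A clear stock only demonstrates solubility in the stock. These photographs show mostly aqueous drops, where DMSO has lost its hold on a long hydrocarbon chain. That carpet could be inhibitor, in which case new screens may just reproduce it.

I can find out by setting the old condition once without enzyme and once with enzyme and plain DMSO. A carpet in the first points to the compound, whereas one in the second points to unhappy protein.

If it is the compound, I'll change its carrier and hold the dose, because thinning it out could cost me occupancy. My candidate is Cremophor EL at 25%, ethanol at 24.5% and PEG 400 at 40% by volume, plus 5 mM Tris-HCl pH 8.0. I'll make 10 mM inhibitor in that from powder and pipette 0.2 µl into 1 µl enzyme plus 1 µl well solution.

Micelles are the likely reason it would help, but neither the mechanism nor the proportions are established. I'll therefore give it the same controls, right beside the DMSO drops. Any rods will still need omit density in the pocket.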